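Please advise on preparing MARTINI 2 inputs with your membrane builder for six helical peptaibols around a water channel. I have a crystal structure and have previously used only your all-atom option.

Assuming you mean CHARMM-GUI, use the Bilayer Builder in Martini Maker, but expect to prepare the peptide topology yourself. The main obstacle is that Aib, the acetyl cap and the terminal amino alcohol are not standard Martini 2 protein residues, so they may be rejected or dropped.

I'd make a copy of the PDB with Aib changed to alanine, the amino alcohol changed to its parent amino acid, and the cap removed. Treat any isovaline or hydroxyproline similarly. Choose martini22, then check that the topology has neutral termini and helical assignments, regenerating it with martinize if necessary. Report these substitutions as approximations, or use published parameters for your peptaibol if available.

If experiments indicate membrane-spanning helices, assign every residue as helical, even at a crystal kink, unless there's evidence of a sharp bend in the channel. A turn assignment removes the helical dihedral restraints and can allow long-lived U shapes that persist after backmapping. This may not hold for your bundle, so check that all six keep spanning the membrane, and compare a hinged run if affordable.

Check that your crystal structure really is a channel, since most peptaibol crystals show only packing contacts. If it isn't, arrange six copies with their polar faces inward and their axes about 1 nm from the pore centre. Give them separate chain IDs and align the bundle along z. Your all-atom setup is a convenient place to do this.

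Use about 250 to 300 lipids, POPC unless your experiments suggest otherwise, with 2 nm or more of water on each side and 150 mM NaCl. Remove any lipids from the lumen and make sure it contains water. Run the supplied equilibration, hold the backbone restrained for another 50 to 100 ns, then run a few microseconds at 20 fs and 300 to 310 K with semi-isotropic coupling. Avoid elastic bonds between helices unless you intend to fix the pore geometry.

Standard water needs about 10% antifreeze beads if freezing occurs, while polarizable water with martini22p is better for ions or applied voltage. Each bead represents four waters, and Martini 2 overstabilises protein contacts, so a narrow channel may dry out or collapse artificially. If it does, restrain the bundle while the lipids equilibrate and backmap to all-atom, which is also the better choice for pore hydration or conductance.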